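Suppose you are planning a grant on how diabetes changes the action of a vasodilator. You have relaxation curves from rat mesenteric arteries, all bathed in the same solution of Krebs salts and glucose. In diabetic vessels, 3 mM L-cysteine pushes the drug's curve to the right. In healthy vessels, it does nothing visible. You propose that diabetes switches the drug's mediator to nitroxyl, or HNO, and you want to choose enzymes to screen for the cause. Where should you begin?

Begin by finding out whether there is a switch to explain. Your buffer has no metal chelator. Under those conditions, cysteine can barely affect Angeli's salt, a known HNO donor, in healthy arteries, yet shift its curve severalfold in diabetic ones. One donor can therefore give you your entire pattern. Trace copper converting HNO to nitric oxide may explain the failure, although that remains unproven.

So make this your first aim. Put about 26 µM EDTA in all the Krebs, because chelation restores the inhibition. In both groups, run your drug alongside Angeli's salt, with and without 3 mM cysteine given five minutes earlier. Subtract the pEC50 with cysteine from the control value, compare the maxima too, and put confidence intervals on both differences. A loss of either potency or maximal response is inhibition.

Remember that success in diabetic vessels cannot validate the healthy ones. If Angeli's salt is inhibited in both groups and your drug only in diabetes, you have support, though not proof, for your proposal. Then choose your enzymes.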